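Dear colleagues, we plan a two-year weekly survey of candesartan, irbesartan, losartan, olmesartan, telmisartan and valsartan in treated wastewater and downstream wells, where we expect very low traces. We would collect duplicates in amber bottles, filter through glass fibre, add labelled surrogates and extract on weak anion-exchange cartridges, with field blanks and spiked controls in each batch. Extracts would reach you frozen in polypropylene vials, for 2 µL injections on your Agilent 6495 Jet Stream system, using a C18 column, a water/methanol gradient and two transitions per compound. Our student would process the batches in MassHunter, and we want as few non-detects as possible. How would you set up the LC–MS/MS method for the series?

With only 2 µL injected, detection in the wells will depend on how much analyte reaches the source and how well it ionises. All six sartans have protonatable nitrogens as well as acidic groups, so positive electrospray is a reasonable starting point.

The mobile-phase additive is unspecified, and I would be tempted to use formic acid by default. But the additive affects ion formation as well as retention. In methanol, some signal can be diverted into sodium adducts, particularly for valsartan. Dilute ammonium fluoride can suppress those adducts and often improves response on this type of source. It also changes pH and retention, so I cannot assume all six would benefit. Labelled surrogates would correct a weak response, but cannot rescue an undetectable peak.

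Then I consider the surfaces. Telmisartan is hydrophobic and could stick to glass fibre or retained solids, and surrogates added afterwards would miss that loss. Polypropylene could also take it up from watery solutions, but this is much less likely in methanol-rich extracts. Anion exchange suits these acids. It concentrates humic material too, although the surrogates and spiked controls should expose serious suppression. Amber bottles and freezing raise little concern, and the small injection limits solvent distortion of early peaks.

I would keep the C18 water/methanol method with two scheduled transitions per compound and take two precautions. Before fixing the method, I would compare roughly 0.5 mM ammonium fluoride with 0.1% formic acid in low-spiked well extracts, choosing by signal-to-noise on the weaker transition and flushing between them so that fluoride never mixes with acid. I would also add the surrogates before filtration. I am fairly confident that an untested additive risks avoidable non-detects, though unsure how large the gain will be, and I consider filter loss a smaller risk mainly affecting telmisartan.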